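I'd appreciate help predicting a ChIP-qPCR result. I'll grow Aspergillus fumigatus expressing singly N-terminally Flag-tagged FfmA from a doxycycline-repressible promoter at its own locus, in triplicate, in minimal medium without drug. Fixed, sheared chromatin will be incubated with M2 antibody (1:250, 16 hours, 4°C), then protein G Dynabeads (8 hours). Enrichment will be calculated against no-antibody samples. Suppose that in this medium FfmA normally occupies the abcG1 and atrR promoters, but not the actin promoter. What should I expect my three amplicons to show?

Without doxycycline, your repressible promoter is on, so the cells should make Flag-FfmA. M2 recognises an N-terminal Flag, protein G captures this mouse IgG1 well, and your incubations are ample. A single epitope may give less recovery than a triple tag after fixation, but that should mainly affect the size of the signal.

The main question is whether the engineered protein binds where native FfmA does. The replacement promoter may give a non-native expression level, and excess factor can spread onto weaker sites. To change your pattern, though, the tag would have to largely abolish binding at the real targets, or overexpression would have to load the actin promoter to a similar degree. An eight-residue terminal tag seldom disrupts DNA recognition, and extra protein would usually maintain or increase occupancy at the normal sites. Neither failure is likely here, although the fold enrichments needn't match native occupancy exactly.

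Your no-antibody samples measure sticking to the beads but miss any chromatin brought down nonspecifically by M2. That could lift all three ratios, particularly if the no-antibody signal is very low. It is unlikely to favour your two targets strongly, and actin gives you a measure of that background within the same immunoprecipitation.

You should expect clear enrichment of the abcG1 and atrR promoter amplicons over the no-antibody samples, with actin near background, at about onefold or modestly higher. Provided your amplicons lie within a sheared fragment's length of the binding sites, both targets should stand well above actin. Severalfold enrichment is a reasonable rough expectation, but the exact values, and which target comes out higher, can't be predicted from this information.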